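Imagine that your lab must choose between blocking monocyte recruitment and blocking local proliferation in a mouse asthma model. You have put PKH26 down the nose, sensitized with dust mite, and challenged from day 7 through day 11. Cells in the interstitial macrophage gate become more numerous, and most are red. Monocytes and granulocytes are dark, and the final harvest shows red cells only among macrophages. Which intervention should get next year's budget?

Most of you will pick proliferation. But that choice rests on the red cells being macrophages at the time of the expansion. Dendritic cells also display CD11c, CD11b and MHCII, and during allergen challenge they can briefly carry the dye. Perhaps they eat labeled cells, although that is an inference. Monocytes and granulocytes can stay dark throughout, and by the last harvest the evidence may be gone.

So put your animals where the problem would occur. Take three or four labeled, challenged mice on day 8, and more on day 11 or 12 if you can. Match them with labeled saline mice, and set autofluorescence with a challenged mouse that never received dye. Why day 8? Macrophages surge within about a day of the first challenge. That is a reasoned guess at when uptake happens, on thin evidence, so a single negative day settles little.

Next, use an identical panel at each harvest and identify cells before looking at their color. Separate dendritic cells by low CD68, or with CD64 and MerTK. Gate monocytes, eosinophils, neutrophils and both macrophage compartments too. For each, write down the number labeled, then divide by the number in the gate. Keep both figures, because a shrinking dendritic population can change the fraction by itself.

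Then establish where each macrophage compartment started, using an early harvest. Don't be alarmed if around four fifths of the interstitial gate is labeled. Measure it, and check with Siglec-F whether some of those cells are alveolar.

Now you can interpret the expansion. If non-macrophages remain near controls, proceed. If dendritic cells turn positive, see whether your result survives excluding them more strictly. More macrophages at an unchanged labeled fraction suggests proliferation, and Ki67 should agree before you spend the money. A falling fraction suggests recruitment or dilution of the dye.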